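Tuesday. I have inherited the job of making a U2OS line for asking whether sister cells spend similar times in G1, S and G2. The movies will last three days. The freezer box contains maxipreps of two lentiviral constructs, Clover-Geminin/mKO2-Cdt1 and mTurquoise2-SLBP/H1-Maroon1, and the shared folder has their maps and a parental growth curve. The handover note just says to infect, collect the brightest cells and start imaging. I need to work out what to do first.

Do I need all four colors? The histone shows condensation, and my question is answered by the other three. Keeping it has a possible cost, since stable lentiviral H1-Maroon1 can hold back U2OS proliferation. Sisters would inherit the same burden, and I might mistake shared slowness for biology.

So cloning comes first. I'll confirm the EcoRI sites, drop out H1-Maroon1, religate the purified backbone and sequence it before packaging. With no steady color left, I'll add neomycin resistance to that vector and hygromycin resistance to the other, then select for both.

Collecting the brightest cells is also risky. Those with little Geminin and maximal Cdt1 and SLBP are often resting or senescent, so they may never give me sisters. I'll sort along the cycling trajectory two or more days after splitting, accepting moderate SLBP and modest Cdt1 as G1. Ki67 and p21 staining on a spare dish will guide the cutoff.

The histone evidence is slim, and deletion doesn't guarantee a healthy line. I'll check against the parental curve and film a three-day pilot.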